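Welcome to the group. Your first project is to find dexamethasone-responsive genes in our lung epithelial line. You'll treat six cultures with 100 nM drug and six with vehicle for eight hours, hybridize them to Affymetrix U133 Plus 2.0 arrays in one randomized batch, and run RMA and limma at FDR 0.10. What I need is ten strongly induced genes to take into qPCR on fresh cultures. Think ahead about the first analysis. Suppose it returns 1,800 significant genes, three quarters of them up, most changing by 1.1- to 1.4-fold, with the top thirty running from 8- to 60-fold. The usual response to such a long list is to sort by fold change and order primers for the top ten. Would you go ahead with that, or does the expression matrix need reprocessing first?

Let's ask what would have to be wrong for us to order these primers and then see no induction. A batch effect is an unlikely culprit, because we randomized the arrays in one batch. One aberrant culture is also a poor explanation, since with six per group it would have to be enormously out of line to create an eightfold average change, and limma would penalize the variance.

Does the length of the list worry us? The glucocorticoid receptor regulates many genes, eight hours allows secondary responses, and six replicates can detect small shifts. At FDR 0.10 we accept some false positives, but we expect them mostly near the significance threshold.

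The excess of upregulated genes deserves more thought. RMA forces the arrays to share an intensity distribution, so a lopsided response can slightly displace genes that never changed. That could account for some of the 1.1- to 1.4-fold calls, and it would matter if we wanted to count responsive genes or interpret pathways. But those changes are about 0.14 to 0.5 on the log2 scale, whereas our top thirty run from 3 to nearly 6. A bias big enough to explain the small changes would leave the large ones standing, and strong induction is just what we expect from dexamethasone.

Could the big ratios come from dividing by background? RMA tends to compress ratios at low intensity, so a gene switched on from nothing is more likely to be understated. An occasional probe set could report the wrong transcript, but qPCR on fresh cultures already tests that. Reprocessing might shuffle the leaders, yet we only need ten strong responders, in any order.

We can go ahead with high confidence and leave the matrix as it is. We'll sort the significant induced hits by fold change and order primers for the first ten distinct genes, since this array often has several probe sets per gene.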